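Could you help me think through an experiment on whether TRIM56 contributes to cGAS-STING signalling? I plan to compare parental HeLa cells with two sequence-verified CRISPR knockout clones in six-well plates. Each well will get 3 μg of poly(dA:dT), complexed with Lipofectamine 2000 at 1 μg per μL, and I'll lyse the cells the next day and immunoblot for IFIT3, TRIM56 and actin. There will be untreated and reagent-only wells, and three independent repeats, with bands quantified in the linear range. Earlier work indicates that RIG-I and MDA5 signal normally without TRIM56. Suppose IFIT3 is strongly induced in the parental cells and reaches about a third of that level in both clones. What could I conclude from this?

Poly(dA:dT) can also be transcribed by RNA polymerase III into a RIG-I ligand, so some of your IFIT3 may bypass cGAS-STING. However, if RIG-I signals normally without TRIM56, that route contributes similarly in all three lines. It would cushion the decrease and could explain some of the remaining third, but it would not create the loss. Normal RIG-I and MDA5 responses also argue against a defect in the shared downstream steps, and agreement between two clones makes a clonal quirk less likely.

You can reasonably conclude that TRIM56 is needed for the full response to cytosolic DNA, supporting a positive role in cGAS-STING signalling that your two-thirds reduction may understate.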